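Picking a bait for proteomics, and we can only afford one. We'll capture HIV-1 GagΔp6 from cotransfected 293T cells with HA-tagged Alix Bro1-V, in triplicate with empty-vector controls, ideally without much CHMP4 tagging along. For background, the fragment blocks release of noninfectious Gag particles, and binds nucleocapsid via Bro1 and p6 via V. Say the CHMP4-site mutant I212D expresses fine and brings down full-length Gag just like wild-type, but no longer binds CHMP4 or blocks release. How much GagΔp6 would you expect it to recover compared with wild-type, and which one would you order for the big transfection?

Full-length Gag gives your bait two ways to hold on, and GagΔp6 leaves only one. An I212D fragment with perfectly good nucleocapsid binding would bring down full-length Gag like wild-type, but so might one that had lost that binding and was holding p6 through its untouched V domain. The matching pull-downs therefore don't measure the interaction your proteomics will depend on.

Does losing the release block suggest that nucleocapsid binding is gone? It needn't, because loss of CHMP4 binding can explain that by itself. Normal expression argues against gross instability, although it can't exclude a local change in Bro1. The better guide is the structure. I212 lies in the hydrophobic patch on the concave face that receives the CHMP4 helix, whereas nucleocapsid association is largely electrostatic, involves RNA and uses a different surface. There is no obvious reason for this substitution to remove both.

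If the mutant did recover less, I would also wonder whether wild-type was simply trapping more Gag in the cells, giving it more to capture. That should matter much less with GagΔp6, which already buds poorly from 293T cells whichever bait is present. The remaining risk is that CHMP4 binding helps concentrate or stabilize the fragment at assembly sites, a contribution you might only notice once p6 is gone. Your empty-vector triplicates will identify bead background, but they would reveal a weak bait only after you had paid for the run.

My expectation is roughly wild-type recovery of GagΔp6, with much less CHMP4, though that rests on the separate binding surfaces and remains a prediction. I would order I212D. Before the big transfection, do one small HA pull-down of GagΔp6 with the mutant, wild-type and empty vector in your intended lysis buffer, and blot for capsid and HA, comparing recovery relative to input. If the mutant is near wild-type, or lower but still well above background, scale it up. If it falls to background while wild-type works, use wild-type and accept the CHMP4, which you can recognize in the protein list.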